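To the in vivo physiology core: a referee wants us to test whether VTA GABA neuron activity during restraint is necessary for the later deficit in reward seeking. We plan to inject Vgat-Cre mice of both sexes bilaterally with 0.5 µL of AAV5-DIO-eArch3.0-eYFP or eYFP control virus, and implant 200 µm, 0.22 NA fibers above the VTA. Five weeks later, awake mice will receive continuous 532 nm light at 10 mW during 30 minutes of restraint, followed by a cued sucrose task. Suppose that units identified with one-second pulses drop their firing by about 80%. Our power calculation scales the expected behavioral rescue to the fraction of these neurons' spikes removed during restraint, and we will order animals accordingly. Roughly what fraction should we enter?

The tempting entry is 0.8, but that describes responsive units during one second of light, and you need the whole population over 1,800 seconds of stress. Five weeks should be ample for expression, and Vgat-Cre is appropriate targeting, so I would not discount for either. Rebound at light offset could affect behavior, but it falls outside the period whose spikes you are counting. Arch can also increase spontaneous release from terminals during prolonged illumination, which matters for interpretation but is not itself a failure to remove spikes.

Duration is harder to dismiss. Arch photocurrent sags under sustained light, prolonged proton pumping shifts pH and ionic conditions, and cells and circuits can adapt to hyperpolarization. Restraint should also increase excitatory drive to these neurons, and a pump provides no shunt to oppose it. Your units already retain a fifth of their firing in the first second, so there is little sign of spare inhibition. Continuous light at 10 mW can also warm nearby tissue, typically by a degree or two. The eYFP group controls for the behavioral effects of that warming, but cannot tell you whether suppression lasts. Partial escape is therefore a real risk, and the pulse data cannot size it.

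Then there is selection. Units identified by their response to light favor well-transduced cells near the fiber. Green light falls off steeply over several hundred micrometers, and a 0.22 NA fiber will illuminate the VTA unevenly, so the population average is probably below 80% even at the outset.

Both concerns point downward, and the error is expensive. Since sample size scales with the inverse square of the effect, a true fraction of 0.4 needs about four times as many mice as 0.8.

I would enter about 0.4 provisionally, as a conservative planning judgment rather than a prediction. I am fairly confident that 0.8 is optimistic, but unsure by how much. Before placing the full order, record from a few mice through 30 minutes of restraint with and without light, at different distances from the fiber, and replace 0.4 with the fraction removed over the whole session.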